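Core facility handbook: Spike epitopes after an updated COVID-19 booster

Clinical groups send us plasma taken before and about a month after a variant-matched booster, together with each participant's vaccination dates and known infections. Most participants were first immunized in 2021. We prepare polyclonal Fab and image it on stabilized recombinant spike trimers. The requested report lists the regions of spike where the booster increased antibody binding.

1. Order ancestral spike alongside booster spike, plus variants matching likely infections. This choice matters most. Memory cells can respond to the booster through avidity while making antibodies whose Fabs remain attached only to an earlier spike.

2. Prepare a separate complex for every spike at both visits. Variants look alike in negative stain, and without an ancestral baseline, antibodies left from 2021 could be mistaken for boosting.

3. Stain promptly after size exclusion, on a fixed schedule. Complexes decay once free Fab is removed, however long they were incubated.

4. Compare visits on each spike, then list every site that gained on any of them. Comparing occupancy across different spikes would confuse affinity with abundance.

5. Run competition assays on paired plasma for sites found only on earlier spikes. The approach rests on limited influenza evidence, so also pilot it on several participants to learn which spikes add information.

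6. Label the remaining sites as undetected, because even a panel cannot establish that antibodies are absent.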